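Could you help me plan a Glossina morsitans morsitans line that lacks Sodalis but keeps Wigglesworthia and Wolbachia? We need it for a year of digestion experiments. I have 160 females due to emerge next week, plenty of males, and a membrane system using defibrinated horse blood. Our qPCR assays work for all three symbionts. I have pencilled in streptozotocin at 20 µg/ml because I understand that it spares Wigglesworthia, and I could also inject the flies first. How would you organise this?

Lower the dose to 0.5 µg/ml and give it continuously. Your proposed dose does spare Wigglesworthia, but anything from 2.5 to 20 µg/ml withers the ovaries, apparently by harming the fly directly. You would get at most one larva from each female in her lifetime. The low dose maintains reproduction and still gives offspring without Sodalis. Skip the injections, which alone remove only about half of the Sodalis and are unnecessary with feeding.

1. Assign, say, 110 females to treatment and 50 to untreated blood.
2. From emergence, offer dosed blood about every 48 hours. For 20 ml of blood, add 10 µl of freshly prepared 1 mg/ml stock, following your laboratory's rules for handling carcinogens.
3. Introduce males on day three or four, and keep the drug in every meal throughout reproduction.
4. Record larvae per surviving female for both groups in each cycle. Wait for at least the second cycle before calling fertility normal, because females with failing ovaries can still deliver their first larva. If deposition stops, examine the ovaries and quantify Wigglesworthia. Atrophy with normal density suggests toxicity.
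5. Put each cycle's pupae in a separate container and keep them all. Screening will decide which cohorts supply founders.
6. Sample offspring from each cohort for Sodalis exochitinase qPCR and microaerophilic culture. Untreated flies should be positive in both tests.
7. Divide Wigglesworthia genome copies by host genome copies, do the same for Wolbachia, and compare both ratios with age-matched controls.
8. Breed the cleared offspring together without antibiotic. Verify that the next generation is also negative, then check the colony fortnightly.

Your fly and blood match the conditions this dose comes from, but it rests on a single colony, and neither the minimum effective dose nor the exact toxic threshold is known. Your untreated cage and offspring screens will show whether it holds for your stock.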